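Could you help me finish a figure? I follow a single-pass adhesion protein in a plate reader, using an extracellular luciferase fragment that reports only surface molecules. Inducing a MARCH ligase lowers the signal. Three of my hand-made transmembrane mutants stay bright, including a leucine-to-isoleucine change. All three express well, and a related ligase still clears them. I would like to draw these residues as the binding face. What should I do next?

Hold the drawing and make one more construct. Even isoleucine might disrupt one ligase's action without that ligase ever needing the original leucine, and your controls would look the same.

Turn every residue of the hydrophobic segment into valine, leaving its length, boundary anchors, neighboring regions and cytoplasmic lysines alone. Verify that uninduced surface luminescence resembles wild type, then induce both side by side. If both dim equally, those side chains are dispensable and your mutants probably interfere. If the replacement stays bright, you have support for a sequence requirement, although direct binding remains unproven.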